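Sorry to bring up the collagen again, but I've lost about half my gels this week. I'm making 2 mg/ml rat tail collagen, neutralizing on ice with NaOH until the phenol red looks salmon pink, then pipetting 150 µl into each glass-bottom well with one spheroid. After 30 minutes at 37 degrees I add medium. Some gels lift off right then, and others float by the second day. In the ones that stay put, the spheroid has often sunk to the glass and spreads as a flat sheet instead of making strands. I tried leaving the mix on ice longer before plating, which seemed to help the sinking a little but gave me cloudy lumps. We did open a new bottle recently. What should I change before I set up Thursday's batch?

Your gels are probably setting too slowly and gripping the glass poorly. For Thursday, coat the wells with 0.1 mg/ml poly-D-lysine, rinse, treat with 0.1% glutaraldehyde for 15 minutes, then wash very thoroughly. Set a 30 to 50 µl collagen underlayer for about 10 minutes before adding the spheroid in the rest, so it can't reach the glass.

The new bottle is my first suspect for the slow setting, because concentration and acidity vary by lot. Recalculate from its label, include a tenth volume of 10x PBS or medium plus 10 to 20 mM HEPES, and check for pH 7.2 to 7.4 with strips, since salmon pink can still be acidic. The lumps are probably collagen gelling early, so mix thoroughly and limit the wait on ice to a consistent 5 to 10 minutes.

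Use a prewarmed plate and allow 45 to 60 minutes in a humid incubator. Then run warm medium slowly down the wall.

Beforehand, test a few cell-free gels, alongside the old bottle if any remains. They should turn evenly hazy within about 20 minutes and survive tilting. If only the new lot fails at the right pH, try 2.5 to 3 mg/ml or replace it. If only gels with spheroids float on day two, the cells are pulling them off, and the coating is the fix that matters most.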